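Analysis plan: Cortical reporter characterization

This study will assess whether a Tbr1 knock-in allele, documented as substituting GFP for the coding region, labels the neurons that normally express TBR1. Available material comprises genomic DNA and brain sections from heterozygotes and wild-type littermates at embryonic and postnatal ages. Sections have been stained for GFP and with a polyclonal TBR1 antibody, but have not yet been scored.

Overlap will be interpreted only after excluding antibody recognition of the reporter, because a retained TBR1 fragment could make every GFP cell stain regardless of fidelity. We will compare genotypes for cytoplasmic TBR1 signal tracing GFP, sequence the insertion junction, and check its translation against the immunogen. Any fusion will be expressed in TBR1-negative cells and stained.

If it is recognized, we will instead compare heterozygote GFP and age-matched wild-type TBR1 against an independent marker, FOXP2, reporting double-positives as fractions of each labeled population. If epitopes are absent and staining matches wild type, direct overlap will stand.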